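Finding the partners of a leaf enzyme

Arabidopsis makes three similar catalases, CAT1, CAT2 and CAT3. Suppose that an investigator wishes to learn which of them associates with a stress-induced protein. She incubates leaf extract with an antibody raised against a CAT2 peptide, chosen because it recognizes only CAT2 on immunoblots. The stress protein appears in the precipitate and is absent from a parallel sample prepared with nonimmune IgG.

She cannot yet name CAT2. An antibody that distinguishes denatured catalases may capture several native ones, along with their partners, and IgG cannot reveal this. She should probe input, IgG and precipitate for the partner and each catalase, including any undetectable in the extract. Crucially, she should then repeat the precipitation from a cat2 null plant. If the partner and other catalases remain in the extract but no longer precipitate, recovery depends on CAT2. If the partner and another catalase still precipitate above IgG, the antibody cross-reacts and the assignment remains open.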